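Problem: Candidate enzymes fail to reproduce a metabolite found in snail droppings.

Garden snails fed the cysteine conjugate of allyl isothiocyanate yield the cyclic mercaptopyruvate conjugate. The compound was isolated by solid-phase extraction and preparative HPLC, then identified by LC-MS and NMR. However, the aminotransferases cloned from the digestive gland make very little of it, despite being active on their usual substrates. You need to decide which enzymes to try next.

Possible cause: The isolated hydroxy compound may have formed during purification from a 4-amino analogue. That analogue retains the cysteine nitrogen, which transamination would remove.

Action: First run fresh crude extract by LC-MS before any cleanup, beside controls from a conjugate-free diet. Look for an earlier reversed-phase peak 0.984 Da below the product, at [M−H]− 217.011 versus 217.995. Recheck after each purification step, and reinject the early fraction over time. A shrinking amino peak with a growing hydroxy peak reveals conversion.

Next, feed conjugate made with [¹³C₃,¹⁵N]cysteine. Expect the amino form to gain four daltons and the hydroxy form three. Both reach nominal m/z 221, so distinguish them by retention time.

If ¹⁵N is retained, prioritize enzymes that oxidize amino groups, such as L-amino acid oxidases. Test tissue extracts for oxygen and keto acid dependence before cloning again. Stay with aminotransferases if fresh samples and short incubations lack the amino form and turnover requires a keto acid.

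Limits: This conversion is documented only for sulforaphane in one beetle species. No enzyme is identified, and both routes could coexist.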